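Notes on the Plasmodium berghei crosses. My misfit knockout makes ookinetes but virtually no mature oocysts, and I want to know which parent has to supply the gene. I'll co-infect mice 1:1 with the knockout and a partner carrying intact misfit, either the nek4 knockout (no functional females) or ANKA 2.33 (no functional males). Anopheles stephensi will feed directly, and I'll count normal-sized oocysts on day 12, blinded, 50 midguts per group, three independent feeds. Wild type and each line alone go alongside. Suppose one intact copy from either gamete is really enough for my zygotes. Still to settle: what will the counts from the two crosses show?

Each cross is informative only if the partner supplies working gametes of one sex. The nek4 knockout does so: its female lineage fails, but its males are fertile and carry intact misfit. They can fertilise misfit knockout females, giving zygotes with a paternal copy that, on the stated assumption, develop normally. Selfing of the misfit knockout wastes some females, but a reduction of roughly two- to fourfold would still leave a clear contrast with a background near zero.

The reciprocal cross needs fertile females from the partner. Male-deficient lines are not inherently unable to provide these, since mutants with a male-specific block make females that can be fertilised normally. ANKA 2.33, however, is a gametocyte non-producer clone. It lacks functional males because it makes no mature gametocytes of either sex. It will multiply asexually in the mouse but contribute no gametes, so its intact misfit never enters a zygote. The only fertilisations will be between misfit knockout gametes. The single-line controls will not expose this, because 2.33 alone gives no oocysts whether it lacks one sex or both.

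The nek4 cross should therefore give substantial numbers of normal-sized oocysts, probably fewer than wild type, while the 2.33 cross will give virtually none, like the misfit knockout alone. That pattern would look like a requirement for the paternal gene even though either copy is sufficient. ANKA 2.33 should be replaced with a line that makes fertile females, such as a map2 or cdpk4 knockout, and its female fertility should be confirmed by crossing it with the nek4 knockout. With that partner, both misfit crosses should restore oocysts if one copy from either parent is enough.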